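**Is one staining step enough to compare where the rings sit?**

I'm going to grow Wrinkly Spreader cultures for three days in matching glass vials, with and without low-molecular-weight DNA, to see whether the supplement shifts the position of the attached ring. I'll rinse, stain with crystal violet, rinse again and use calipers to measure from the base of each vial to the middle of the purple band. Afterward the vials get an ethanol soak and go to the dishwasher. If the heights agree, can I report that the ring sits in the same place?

**Best answer:** You take your measurement with calipers while the stain is still on the glass, and that settles it. Your ethanol is only for cleaning.

The familiar trouble with this strain and supplement arises when people dissolve the stain and use its absorbance to compare attachment. Wrinkly Spreader biofilms grown on glass with low-molecular-weight DNA retain more dye after ethanol than controls, while their ethanol readings stay similar. Those experiments need a second elution in 10% acetic acid before anyone reports no effect.

Nothing in your result depends on how much dye dissolves. The stain simply marks the band so that you can see where it is. Whether the extra retention comes from more tightly packed cells or from DNA holding the dye, it concerns a step that takes place after your numbers are written down.

Stain and measure as you planned, then compare the mean heights of the two groups. If they agree, report that the DNA made no detectable difference to ring position, and send the vials off to be washed.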